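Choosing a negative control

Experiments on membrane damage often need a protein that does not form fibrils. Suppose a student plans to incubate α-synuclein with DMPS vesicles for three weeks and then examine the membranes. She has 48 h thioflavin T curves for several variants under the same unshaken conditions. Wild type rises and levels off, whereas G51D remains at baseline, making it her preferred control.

A control must be tested for as long as it will be used. G51D can remain dark for about 200 h, yet become at least 50 times brighter than wild type within three weeks. Before choosing, record all candidates for 400 h at minimum, here continuing to 600 h, with the wild-type plateau below 1% of detector range. Because structure can change while fluorescence holds still, compare a starting circular dichroism spectrum with spectra and electron micrographs at 200, 400 and 600 h. These timings have limited support, so repeat with independent protein.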